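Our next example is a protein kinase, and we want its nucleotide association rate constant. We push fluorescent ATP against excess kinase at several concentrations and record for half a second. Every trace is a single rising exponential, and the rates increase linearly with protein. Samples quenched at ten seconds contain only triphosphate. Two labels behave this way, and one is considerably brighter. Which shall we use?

You would worry about diphosphate affinity if cleavage occurred during the recording, because weakly held product can leave, grow dimmer and cancel a conformational rise. But look at the quenched samples. The nucleotide is still intact long after our trace ends, so there is no product to lose. Take the brighter label for its better signal. Plot the observed rate against kinase concentration after mixing, and fit kobs = kon[E] + koff. The slope is the association rate constant for that analog.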